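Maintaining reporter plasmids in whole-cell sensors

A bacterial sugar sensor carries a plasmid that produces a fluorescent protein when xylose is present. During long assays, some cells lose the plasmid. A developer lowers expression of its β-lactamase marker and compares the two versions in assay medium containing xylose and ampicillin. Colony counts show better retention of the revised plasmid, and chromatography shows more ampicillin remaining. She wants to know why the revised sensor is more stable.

Both observations can spring separately from making less enzyme, which spares the antibiotic and the cell's resources alike. Their coincidence therefore cannot establish that selection improved retention. Repeat the induced comparison with and without ampicillin, taking retention as selective divided by plain colony counts. If the revised plasmid's lead narrows without the drug, selection plays a part. If it holds, the benefit is independent of selection and probably reflects lower burden. That explanation is inferred from T7 expression cultures and remains unproven, so each sensor needs its own drug-free control.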